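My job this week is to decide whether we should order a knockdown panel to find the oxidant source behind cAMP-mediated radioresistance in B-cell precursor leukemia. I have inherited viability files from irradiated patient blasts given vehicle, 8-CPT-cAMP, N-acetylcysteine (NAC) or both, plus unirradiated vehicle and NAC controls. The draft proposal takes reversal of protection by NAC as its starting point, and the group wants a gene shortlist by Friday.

We should hold the order and repeat the experiment with 100 μM ascorbate. The panel assumes that protection needs reactive oxygen species, but NAC plus 8-CPT-cAMP kills such blasts even without irradiation, apparently for reasons unrelated to scavenging. Our NAC-only control cannot reveal that.

I will run vehicle, agonist, ascorbate and both, with and without radiation. If the unirradiated pair kills clearly more than either agent, I will switch scavengers again. I will shortlist genes only if a compatible scavenger reduces both oxidant levels and protection, and a second one agrees.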